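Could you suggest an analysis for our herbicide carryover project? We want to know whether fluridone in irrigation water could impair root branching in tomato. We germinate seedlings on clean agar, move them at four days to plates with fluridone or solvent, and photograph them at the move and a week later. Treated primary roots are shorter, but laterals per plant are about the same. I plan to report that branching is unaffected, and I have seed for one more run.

Hold that conclusion, because equal totals can conceal two opposite changes. In Arabidopsis, fluridone adds laterals to root that existed at transfer, apparently through a brief auxin rise, and suppresses them on root made later. Tomato may differ in dose, timing or response, so check directly.

Start with your photographs. Measure each primary root's length at transfer, and trace that distance down from the root–shoot junction in its final image. Count emerged laterals on either side of that point, measure both segments, and compare each with the matching segment in solvent controls. A higher count on the older segment is a real gain that a shorter root cannot explain. Counting only the younger segment would miss it.

In the next run, mark every tip at transfer and photograph daily. Make the main comparison at around three to four days, adjusting to tomato's pace, since a week may blend early stimulation with later carotenoid deficiency. Call branching unaffected only if both segments track their controls over time.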